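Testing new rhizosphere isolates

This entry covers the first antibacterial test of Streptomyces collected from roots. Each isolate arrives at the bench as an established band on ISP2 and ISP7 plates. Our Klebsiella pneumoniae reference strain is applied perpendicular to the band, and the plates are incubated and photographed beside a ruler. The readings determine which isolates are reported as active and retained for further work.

Read every streak to its far end. Klebsiella may grow beside a producer yet be suppressed at a distance, so a 0 mm gap cannot establish inactivity.

1. Apply a 0.5 McFarland suspension evenly by swab. A small loop dragged outward loses cells and creates misleading thinning.
2. Use all the available length, space streaks about 2 cm apart, and mark their ends. The marks distinguish inhibited stretches from agar that was never inoculated.
3. Inoculate replicate producer-free plates identically, matching medium and age. Their variation defines meaningful thinning. Repeat the assay if they grow unevenly.
4. Against these controls, classify every part of each streak as normal, impaired or absent. Record all boundaries from the producer's edge, because inhibition can lie beyond healthy growth.
5. Calculate affected length as end distance minus start distance. Sum complete and partial inhibition separately, because they describe different responses. For a single clearing that begins at the band and gives way to normal growth, the ordinary gap suffices.
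6. Flag any streak growing better close to the band than farther out. Describe the close growth as confluent or as isolated colonies, since the latter may be resistant variants.
7. Retain flagged isolates and repeat with fresh inoculum, including a reversed stroke. Depletion follows the swab, while true inhibition should recur at a similar distance. Serial dilutions of culture extract can help confirm an inhibitory compound.
8. Report "inactive under the tested conditions" only for a full-length match with the control. Reread or repeat older zeros based on the gap alone, as they may conceal activity.

Take particular care with ISP7, the medium on which this paradoxical pattern has been seen. Observations are limited, so inspect ISP2 just as fully. The pattern itself demonstrates neither mechanism nor potency.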